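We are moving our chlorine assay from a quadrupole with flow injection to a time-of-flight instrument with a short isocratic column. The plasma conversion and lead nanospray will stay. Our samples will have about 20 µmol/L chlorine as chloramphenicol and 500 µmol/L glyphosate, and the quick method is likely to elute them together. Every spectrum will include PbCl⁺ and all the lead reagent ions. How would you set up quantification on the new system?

Build it around a chlorine spike, and resist normalizing areas to the reagent ions. With your mixture, those ions lose nearly a third at the apex while the PbCl⁺ area loses about a tenth, so normalization reports about 30% too much. This is known from one instrument, so check for it on yours, particularly as the column changes how much glyphosate arrives with the analyte.

1. Run the spray at 1 mmol/L lead nitrate, with 90 mL/min oxygen in the plasma.
2. Through the column, inject solvent and sample, each alone and with 20 µmol/L extra chlorine as chloramphenicol.
3. Take each unspiked area from its spiked counterpart, so existing chlorine cannot obscure suppression.
4. Divide the sample difference by the solvent difference.
5. If the result is further from one than you can tolerate, dilute or use matrix-matched standards or standard addition. Remove any reagent blank.

Why the signals diverge is still open. PbH₂PO₄⁺ appears with glyphosate and might itself ionize HCl, but that reaction is not established. Alternatively, chlorine impurity in glyphosate could add signal, and an apex reading could overstate depletion over the full peak. The steps above serve under either account. They cost injections, and have not been shown to give more accurate concentrations than normalization.

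Should you still want to normalize, first make flat-topped injections of 0, 10 and 20 µmol/L added chlorine in solvent and matrix, in triplicate. Read both signals on the same plateau. If the matrix-to-solvent slope ratio clearly exceeds the reagent fraction remaining, the gap survives both artifacts and you shouldn't normalize, though this won't reveal which ion reacts. If they fall equally, you may scale plateau readings in that matrix only. If neither falls, calibrate normally with blanks subtracted.

For your chromatographic peak areas, let the blank-corrected spike response set the correction.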